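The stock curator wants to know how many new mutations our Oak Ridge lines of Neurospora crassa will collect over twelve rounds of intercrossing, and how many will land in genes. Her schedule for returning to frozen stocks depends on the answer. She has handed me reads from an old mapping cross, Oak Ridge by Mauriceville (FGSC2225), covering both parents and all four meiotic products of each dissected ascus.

Her lines are all Oak Ridge, so I need that genome's own rate. Most sexual mutations come from repeat-induced point mutation (RIP), and Mauriceville, a natural rid mutant, largely lacks it. RIP precedes nuclear fusion, and a proficient mate does not rescue Mauriceville. I expect a handful of mutations per cycle on that side and over a hundred on the other. Averaging would halve my forecast.

I'll check both rid sequences, count each 2:2 mutation once per ascus, and assign its parent from flanking polymorphisms, listing 3:1 events apart. For duplicates, their 400 bp flanks and the remainder, I'll divide counts by the fraction of simulated mutations recovered. Clustered C-to-T or G-to-A changes in duplicates will confirm which parent was active.

The forecast is then 12 × (corrected Oak Ridge count ÷ asci), with Mauriceville reported separately. I'll repeat that using directly counted coding mutations, since scaling by coding fraction overshoots roughly tenfold.

Proficient strains vary widely, so her schedule stays provisional until I have several crosses.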